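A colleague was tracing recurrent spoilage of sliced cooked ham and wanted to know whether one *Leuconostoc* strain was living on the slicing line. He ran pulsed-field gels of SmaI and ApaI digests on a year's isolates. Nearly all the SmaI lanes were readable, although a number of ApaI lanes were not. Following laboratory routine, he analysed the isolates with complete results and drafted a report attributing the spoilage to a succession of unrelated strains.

That conclusion should wait until the omitted isolates have been examined. Dropping them assumes that digests fail regardless of strain. In *Listeria innocua*, whole clones, including long-term factory residents, can be untypeable with ApaI while another enzyme works well. That does not establish the same behaviour in *Leuconostoc*, but if it occurs here, his filter could have erased the slicer's resident.

He should cluster all readable SmaI patterns and tabulate ApaI failures by SmaI type and by run. Failures concentrated in one run suggest a technical fault. Failures following one type across runs suggest a property of that strain.

Each affected isolate needs one repeat from a new plug, next to a control that ApaI reliably digests. If the control works, SmaI cuts the plug and ApaI still fails, he should retain the isolate under its SmaI pattern plus "ApaI non-typeable". He can then reassess recurrence against a threshold fixed beforehand. Groups supported only by SmaI should be flagged and representatives sequenced, since a common failure cannot establish that they are one strain.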